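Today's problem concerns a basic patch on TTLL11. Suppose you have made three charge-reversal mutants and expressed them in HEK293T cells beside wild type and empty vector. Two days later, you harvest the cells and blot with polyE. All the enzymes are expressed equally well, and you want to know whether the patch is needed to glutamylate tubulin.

Before you measure anything, tell me where β-tubulin is. If you pointed to the first polyE band under α, you may have picked another protein. In these cells, TTLL11 also glutamylates something that migrates between the tubulins, and mutants that bind microtubules poorly keep modifying it. Count that band, alone or in a broad box, and a defective mutant looks active. A dead-enzyme blank cannot save you, because the blank lacks that product.

So separate the subunits on a 10% gel with 74:1 acrylamide:bis at pH 9, using a suitable SDS such as Sigma L5750. Stain α and β with their own antibodies, then draw three boxes. Your readout is β, because α here is mostly tyrosinated and is a poor substrate. Divide β polyE by total tubulin, subtract the empty-vector ratio, and divide by the wild-type value corrected in the same way.

We know this unidentified band only from qualitative overexpression blots, so check it yourselves. Include the binding mutant I594W, which should lose tubulin signal and keep the middle band.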